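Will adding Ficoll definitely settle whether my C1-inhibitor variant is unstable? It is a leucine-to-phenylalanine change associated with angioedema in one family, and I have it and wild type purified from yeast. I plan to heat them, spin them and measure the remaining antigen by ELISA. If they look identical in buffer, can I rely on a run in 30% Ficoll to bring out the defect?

Calling the variant normal from buffer alone could dismiss a real defect, because a match there applies only to that medium. Yeast-expressed Arg378Cys C1-inhibitor passes that test despite being less heat-stable in 30% Ficoll.

But no, you can't rely on it. The effect might reflect crowding, or it might involve cross-linking through an added cysteine, which your variant lacks.

Given the family history, I would include Ficoll anyway. Use each protein at 250 μg/ml in PBS containing 0.1% polyethylene glycol, both with and without 30% Ficoll. Give them two hours at several temperatures. Try matching the Ficoll content of the tubes afterwards, as it hinders pelleting and may affect detection. Spin for 20 minutes at 10,000 × g and normalise your ELISA values to equivalent samples held at 4 °C.

Should a difference emerge only in Ficoll, check it on a native gel and continue with both conditions. Should none emerge, don't declare the variant harmless. Move on to secretion and inhibitory activity at 37 °C.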